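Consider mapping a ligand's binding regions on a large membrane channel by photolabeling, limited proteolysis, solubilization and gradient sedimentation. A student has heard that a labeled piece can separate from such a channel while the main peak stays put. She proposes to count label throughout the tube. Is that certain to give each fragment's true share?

Cleavage precedes separation here, so each fragment can have its own recovery in the peak. In rabbit skeletal RyR1, most of one heavily labeled fragment stays higher up without the peak shifting. Searching everywhere addresses that loss whatever releases the piece, but summing to obtain shares is a first approach whose total needs checking.

1. Let L(i) be the specific label on fragment i in the digest applied, and p(i) the proportion reaching the peak. The peak contains p(i) × L(i).

2. The apparent share is therefore p(i)L(i) divided by the sum of such products over all fragments. All shares are correct only when every p is equal. A poorly retained fragment is undercounted, and peak position cannot tell you p.

3. To check your own channel, reserve input and keep every fraction and the pellet. Run proportional loads of input, peak, pooled remainder and pellet together, with counterparts labeled in excess competitor.

4. Locate depleted bands in individual fractions and identify them, for instance by N-terminal sequencing. Other proteins can carry competable label, as the muscle calcium pump does with ATP probes.

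5. For fraction j, let U(i,j) and C(i,j) be the signals without and with competitor, and f(j) the proportion loaded. Assuming matched samples and linear detection, its specific label is S(i,j) = [U(i,j) − C(i,j)] / f(j).

6. Add S(i,j) over all fractions and the pellet to obtain T(i). The proportions in all locations sum to one, so p drops out and T(i) = L(i). This step assumes that all of the fragment is recovered and detected. Test it against the input, scaled to the amount applied.

7. Estimate each share as T(i) divided by the sum of all T values. This assumes that the measured fragments account for the channel's label, so compare their total with the label in equivalent undigested protein.

Use the whole-gradient shares when those totals agree, and report any shortfall as label still unassigned.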